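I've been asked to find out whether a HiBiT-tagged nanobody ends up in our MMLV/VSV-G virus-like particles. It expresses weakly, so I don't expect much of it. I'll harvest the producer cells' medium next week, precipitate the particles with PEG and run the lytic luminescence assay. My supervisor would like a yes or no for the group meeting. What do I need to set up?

Ordinarily I'd blank against buffer or unconcentrated medium from untransfected cells, but both miss the signal that these concentrated particles give without a tag. With so little nanobody, that could be everything I see. I'll make three independent preparations each with tagged and untagged nanobody, precipitate them identically, and read equal volumes beside buffer at my working dilution. If the untagged signal is negligible, I'll proceed. If it's substantial, a yes requires clearly exceeding the untagged spread, plus a confirming immunoblot. Otherwise I'll report the nanobody as not detected above untagged background.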